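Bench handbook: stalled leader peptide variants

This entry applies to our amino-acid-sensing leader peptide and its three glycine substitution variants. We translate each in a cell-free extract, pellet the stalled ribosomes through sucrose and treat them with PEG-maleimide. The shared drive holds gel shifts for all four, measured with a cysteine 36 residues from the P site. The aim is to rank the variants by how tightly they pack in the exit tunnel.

1. Do not rank from position 36. It is probably exposed, and exposed sites can label less in extended chains than in compact ones, reversing the order.
2. Label single cysteines at 20, 25, 30, 35, 40 and 45 identically, extending the range until each variant shows a floor and a plateau.
3. Divide each background-corrected fraction, shifted/(shifted + unshifted), by that variant's own plateau, because plateau heights differ between constructs.
4. Rank by the interval where this ratio crosses one half. A crossing farther out means more protected residues and tighter packing.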